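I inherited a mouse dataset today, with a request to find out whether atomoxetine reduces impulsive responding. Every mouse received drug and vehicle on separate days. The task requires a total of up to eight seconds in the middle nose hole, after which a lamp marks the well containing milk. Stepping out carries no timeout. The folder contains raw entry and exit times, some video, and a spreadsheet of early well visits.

A quick comparison of that spreadsheet could call the drug ineffective when it actually reduces responses that mice begin and abandon. Similar well counts would tell me only that completed premature responses did not detectably differ.

I therefore need two main scores from the raw times: early exits ending in a well visit before the lamp, and early exits followed by a prompt return with no visit. The latter take less effort and may be several times as numerous. That expectation rests on rats, so I will check it here.

With sessions coded, I will choose duration limits for flicker and wandering, using video to make sure fast, real withdrawals remain. I will drop correction trials and divide each count by the remaining trials, keeping repeats within a trial.

I will define short and long holds before decoding, since easy waits could mask a benefit. My model needs drug, hold category, their interaction, sex and repeated measures. Sedation could also lower both scores, so I will compare completed trials and reaction times before reporting them.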